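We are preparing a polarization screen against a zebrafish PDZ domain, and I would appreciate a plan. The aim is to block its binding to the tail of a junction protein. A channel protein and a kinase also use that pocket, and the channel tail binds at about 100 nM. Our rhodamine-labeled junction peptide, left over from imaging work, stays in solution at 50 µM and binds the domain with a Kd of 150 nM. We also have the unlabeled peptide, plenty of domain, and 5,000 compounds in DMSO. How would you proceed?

Go ahead with your rhodamine-labeled junction peptide. I would put the dye on a competing partner if yours bound so weakly that it stayed mostly free, or if labeling made it insoluble. Your labeled material is soluble and binds at 150 nM, so neither concern applies. The channel tail's slightly higher affinity would not repay a new synthesis, and your current tracer reports directly on the interaction you care about.

First, dilute the tracer to 20 nM in screening buffer and check that it gives a steady signal well above background. Titrate the isolated domain against it to confirm the Kd and record the free and bound polarization values. Avoid longer constructs that might cover the pocket.

Second, choose total protein using P = Kd × f/(1 − f) + f × L. Here L is total tracer and f is the bound fraction, which should be about 0.5. Your numbers give 160 nM domain. Although you have plenty, using much more would make inhibitors appear weaker.

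Third, add increasing amounts of unlabeled junction peptide, reaching about twenty times its expected inhibition constant, or roughly 3 µM. You should see a sigmoidal decline toward free-tracer polarization. Use a saturating concentration as the positive control on every plate. Obtain affinities by fitting the full competitive equilibrium, because an IC50 will overstate the inhibition constant.

Fourth, measure the unlabeled peptide's affinity by an independent method such as calorimetry, to see whether the dye contributes much. Even if the values differ somewhat, set the assay concentrations from your polarization titration.

Fifth, repeat the binding and displacement controls in your actual plates at the final DMSO concentration, then run the library.

Finally, retest hits in a dose series and confirm them by pull-down with the junction protein. Since the pocket is shared, test the channel and kinase too if selectivity matters.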